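A hasty reader would say that S-nitrosocysteine destroys the enzyme PTEN, since its signal fades on antibody blots. Yet a reducing agent restores the signal. The protein is oxidized, which probably hides the antibody's binding site. My general note is that a detector's requirements decide which forms appear to exist.

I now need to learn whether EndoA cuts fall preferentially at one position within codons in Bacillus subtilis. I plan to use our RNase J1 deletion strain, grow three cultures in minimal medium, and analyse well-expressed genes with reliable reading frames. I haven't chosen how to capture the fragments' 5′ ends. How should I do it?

The obvious choice, adapter ligation, also demands a particular feature, so it would show only the molecules that have it. The ligase needs a monophosphate as the antibody needs its site, and EndoA leaves hydroxyls.

Unlike faded PTEN, though, these ends can reappear somewhere misleading. Without J1, an unidentified activity removes two nucleotides and exposes a monophosphate. The peak falls on the third nucleotide after the cut, giving the wrong codon position. Trimming can continue, so I can't simply subtract two everywhere.

I'll use end-enriched sequencing with cDNA circularization, which ignores phosphorylation. To distinguish original ends from trimmed ones, I'll require an abutting upstream 3′ end, mapped after dephosphorylation in a strain lacking the four known 3′ exonucleases.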